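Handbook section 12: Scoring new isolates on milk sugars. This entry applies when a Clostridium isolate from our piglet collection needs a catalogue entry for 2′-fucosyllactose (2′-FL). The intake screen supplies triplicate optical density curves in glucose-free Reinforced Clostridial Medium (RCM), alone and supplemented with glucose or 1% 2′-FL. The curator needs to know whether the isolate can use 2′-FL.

1. Repeat negatives for 48 hours in RCM and yeast-Casitone medium, each with its own controls. RCM can conceal use even when glucose supports strong growth.
2. Check residual 2′-FL against uninoculated medium by thin-layer chromatography, because turbidity cannot show consumption.
3. Enter "user", naming the medium, wherever disappearance accompanies extra growth or acids. Disappearance alone could be mere cleavage.
4. Before trying a third medium, check whether any GH95 fucosidase has a signal peptide and whether a fucosyllactose transporter is encoded. Without either, the gene gives little reason to blame the broth.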